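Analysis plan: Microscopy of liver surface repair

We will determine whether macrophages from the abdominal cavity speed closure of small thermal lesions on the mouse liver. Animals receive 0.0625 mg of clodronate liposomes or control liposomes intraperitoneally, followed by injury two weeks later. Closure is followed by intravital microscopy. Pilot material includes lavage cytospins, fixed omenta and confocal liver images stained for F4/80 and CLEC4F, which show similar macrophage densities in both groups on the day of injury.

A quick reading would declare the liver unaffected and blame any delayed closure on missing cavity cells. However, both stains also label monocyte-derived replacements. This dose strips the cavity of resident macrophages with little neutrophil response, while liposomes reaching the bloodstream remove most Kupffer cells within 24 hours. Equal densities two weeks on can hide extensive turnover.

We will therefore image liver, omentum and lavage from both arms one day after dosing, at injury and at completion. In uninjured liver regions, macrophages will be segmented on F4/80 and subsequently classified by TIM4. Cells per square millimeter and the TIM4-positive proportion will be reported together. Preserved density with a lower proportion will be read as replacement. Because recruits gradually gain TIM4, extended follow-up will require fate mapping. Omental depletion appears partial but is poorly established, so whole mounts will be scored for TIM4 within each CD102 class.

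Whether replacement changes healing is unknown. A cavity-specific conclusion will require rescue by 100,000–200,000 purified congenic cavity macrophages delivered on day eight, with donor locations mapped. Otherwise, we will report an effect of depletion across several tissues.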